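Carbonate at pH 11.2 sounds harsh enough to empty any organelle. Yet casein-filled organelles from mammary gland keep some soluble protein through the treatment, perhaps as aggregates or inside vesicles. It then floats with the membranes on a gradient, and is recorded as one of their components.

Similarly, bacteria that have drifted to the floor of a slowly perfused chamber appear in images along with those that have truly adhered. Unless a faster rinse removes them, a severe adhesion defect looks moderate. The mechanisms differ, but each method accepts whatever stays close as attached.

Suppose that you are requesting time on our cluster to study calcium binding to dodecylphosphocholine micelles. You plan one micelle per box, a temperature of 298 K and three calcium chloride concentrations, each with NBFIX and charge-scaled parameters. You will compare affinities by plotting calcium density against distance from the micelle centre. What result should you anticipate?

This analysis also lets closeness stand for attachment, so anything loitering in the right place will swell the answer. The wet, uneven shell of headgroups is your membrane fraction or chamber floor. Hydrated calcium within it is the leftover protein or loose cell, and can lie at the same radius as calcium held by a phosphate. The plots may thus exaggerate binding and make the parameter sets seem interchangeable.

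On phosphatidylcholine bilayers, NBFIX cuts direct contact sharply without necessarily shifting the ions' depth, so similar profiles can accompany very different binding. Your detergent has the same headgroup, which is grounds for suspicion, but its curvature and packing differ.

We recommend testing this by a distance criterion, which does the work of a rinse without disturbing the sample. Save coordinates, and count each calcium ion within about 0.325 nm of any phosphate oxygen once per frame. Include carbonyl oxygens for lipids that have them. Verify the cutoff against the first minimum of each model's calcium–oxygen radial distribution function, then plot bound ions per detergent molecule against the concentration far from the micelle.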